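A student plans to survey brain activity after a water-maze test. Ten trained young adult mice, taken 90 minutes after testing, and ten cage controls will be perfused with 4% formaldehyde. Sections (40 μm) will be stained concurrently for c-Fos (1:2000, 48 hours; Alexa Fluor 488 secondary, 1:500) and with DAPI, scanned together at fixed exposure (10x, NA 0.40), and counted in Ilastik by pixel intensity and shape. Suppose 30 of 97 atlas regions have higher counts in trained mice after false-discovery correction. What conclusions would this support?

Autofluorescence varies between regions, so the classifier may miss or miscount more cells in some than others. However, each region is compared with itself in mice stained and scanned together. Those errors should be shared by both groups, adding noise or blunting differences, and are very unlikely to create increases in 30 regions after correction. Ninety minutes also suits peak c-Fos protein expression.

The result supports greater recent neuronal activation in those 30 regions after the water-maze experience than in cage controls. That experience includes swimming, handling and stress as well as remembering, so the map shows regions engaged by the task as a whole, without isolating those specific to memory.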